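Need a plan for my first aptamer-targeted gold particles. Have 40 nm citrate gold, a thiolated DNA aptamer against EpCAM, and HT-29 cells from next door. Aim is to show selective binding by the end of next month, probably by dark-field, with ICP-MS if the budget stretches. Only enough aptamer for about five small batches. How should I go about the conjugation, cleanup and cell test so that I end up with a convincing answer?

I would use freeze-thaw conjugation and compare aptamer particles with scrambled controls on positive and negative cells. Order thiolated scrambled DNA now, and borrow an EpCAM-negative line such as U-87 MG.

1. Practise with the scrambled DNA. Allow one aptamer batch for a pilot, three for replicates and one spare.
2. Reduce the DNA with 100-fold excess TCEP for an hour, then desalt.
3. Add about 0.5 nmol per mL of OD 1 gold, freeze at −20 °C for two hours and thaw. If it stays purple, switch to gradual salt ageing to 0.3 M NaCl with 0.01% SDS.
4. Wash three times at about 4,000 g for 15 minutes. Good particles stay red in PBS, with a peak shift of only a few nanometres.
5. Fold the aptamer in its published binding buffer, including magnesium, and match samples by absorbance.
6. Incubate cells on coverslips with OD 0.1 to 0.5 particles and 1% BSA for an hour at 4 °C. Wash, fix and mount. Detach cells with EDTA when seeding and allow two days to recover.
7. Score at least 100 cells per condition blind, at fixed exposure, including untreated cells because granules also scatter.

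Convincing binding is severalfold above both controls across three batches. Freeze counted, washed cell pellets so that ICP-MS remains an option.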